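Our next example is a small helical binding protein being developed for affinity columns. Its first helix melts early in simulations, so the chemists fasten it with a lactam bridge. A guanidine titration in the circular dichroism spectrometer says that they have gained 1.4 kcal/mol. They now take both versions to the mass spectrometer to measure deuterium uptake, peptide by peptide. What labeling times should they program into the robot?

Give both proteins the same times, clustered between a quarter of the parent's core half-life and three half-lives, with a few late extras. Why not wait ten times longer, as exp(ΔΔG/RT) suggests? Because the bridge holds a floppy helix. Circular dichroism sees every helix, so a two-state fit can pass off local tightening as global stability. Core peptides may barely slow, and tenfold is your likely ceiling. Add short pulses to catch larger changes near the bridge. This expectation rests on little evidence, so check it against the slowest core peptides.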